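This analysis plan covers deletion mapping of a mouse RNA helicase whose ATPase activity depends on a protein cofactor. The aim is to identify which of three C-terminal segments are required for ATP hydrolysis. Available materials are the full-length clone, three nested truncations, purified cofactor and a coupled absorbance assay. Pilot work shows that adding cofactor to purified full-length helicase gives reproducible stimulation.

Every truncation will be co-expressed with the cofactor before any segment is classed as required. The pilot cannot validate mixing for shortened proteins. A cofactor may act as a chaperone, and a truncation may depend on that protection during synthesis even though full-length helicase recovers without having had it. Retained binding will not count as proof of a healthy preparation.

Truncated and full-length complexes will be captured through an N-terminal helicase tag and gel filtered, with aggregates discarded. Multiple stoichiometries will be separated by ion exchange and, where possible, weighed by light scattering. Both subunits will be quantified on calibrated gels.

Assays will use one helicase concentration, with free cofactor increased to a plateau to offset dissociation. Each helicase will also be purified alone and tested with and without saturating cofactor under identical conditions. Cofactor alone and a co-expressed hydrolysis-dead mutant will control for contaminating ATPases.

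Relative activity will equal the construct's initial rate per helicase divided by that of full length from the same route. Active constructs will undergo substrate kinetics, including turnover number, since rescue may be incomplete. Outcomes will be read as follows.

- Activity by both routes marks the segment as dispensable in vitro, and permits mixing for later work on that construct.
- Activity only after co-expression marks it as unnecessary for catalysis, with a probable role in assembly or recovery from aggregation.
- Inactivity by both routes suggests a requirement, provided the complex was soluble and unaggregated.
- Absence of co-purifying cofactor points to a binding or folding defect.

The basis for expecting disagreement is slight, and chaperoning is an inference. If the routes differ, scattering will be recorded during slow heating of helicase with zero to two equivalents of cofactor. Delayed aggregation with cofactor, but not with an unrelated protein, will support that explanation. No segment will be declared dispensable in cells from these data.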